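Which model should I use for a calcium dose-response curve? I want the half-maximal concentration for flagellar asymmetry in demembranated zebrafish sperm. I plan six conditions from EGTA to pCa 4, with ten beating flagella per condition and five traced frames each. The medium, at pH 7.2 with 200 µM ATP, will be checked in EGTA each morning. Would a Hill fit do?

Before fitting anything, consider that a check at one end of your series is standing in for all of it. If the treatment changes what samples tolerate, a fixed recipe penalises the far end. Antibody users run into this when incubation on ice works for a human protein but misses its slower-binding mouse counterpart, despite a perfect positive control.

Your EGTA check can similarly pass while the high-calcium cells sit still. You would lose the top of the curve, and could take the last measurable points for a plateau and underestimate the midpoint. No model recovers those missing waveforms.

The thing to change is ATP. Through an unknown mechanism, higher levels speed zebrafish flagella while reducing how many reactivate, and 150–200 µM can eliminate beating at pCa 4. Try 50, 100, 150 and 200 µM at both ends of your series, with 50 µM ADP to tighten the frequencies. Run the whole curve at the level giving the most steady beaters at pCa 4, and report the fraction beating beside each point you fit.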